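When does a successful control fail to validate a negative? Consider extracting DNA from dried blood. Lysing overnight in hot guanidine improves recovery of the human control, yet can make scarce malaria parasite DNA undetectable, although an hour's lysis recovers it. The cause is unknown. In general, a treatment can exceed the optimum for the target while still suiting the control.

**Practice problem**

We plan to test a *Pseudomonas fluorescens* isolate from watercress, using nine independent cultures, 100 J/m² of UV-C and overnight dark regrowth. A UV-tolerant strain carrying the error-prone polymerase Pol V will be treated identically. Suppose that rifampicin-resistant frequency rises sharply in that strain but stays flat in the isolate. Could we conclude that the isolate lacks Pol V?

Two different targets again face a single severe condition, which can be productive for one and excessive for the other.

| Blood extraction | Mutagenesis assay |
|---|---|
| Overnight lysis | 100 J/m² |
| Human DNA | Tolerant strain |
| Parasite DNA | Mutants of the isolate |
| Short lysis | Low UV doses |

The match is one of pattern only. Here the loss probably comes from killing, concealed by regrowth, and it could make a mutable isolate look inert.

You could not conclude that Pol V is missing. Even isolates with several Pol V operons can be UV-sensitive, responding little at 100 J/m² but by tens of times at 5 J/m². Write "inconclusive; lower doses not tested", then run 0, 2, 5, 10, 20 and 100 J/m² with immediate survival counts. Reserve "not detected" for a series that includes low doses with good survival.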